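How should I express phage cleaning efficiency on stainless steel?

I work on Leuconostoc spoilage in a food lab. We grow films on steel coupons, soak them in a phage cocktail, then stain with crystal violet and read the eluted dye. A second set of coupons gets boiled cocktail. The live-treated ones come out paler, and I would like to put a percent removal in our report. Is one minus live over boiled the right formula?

That formula could flatter your cocktail. Heat-inactivated phage preparations can encourage biofilm, so live-treated coupons might look paler even if they lost nothing or gained biomass. Repeat the experiment with a third set soaked in the same volume of plain medium. Subtract the reading from stained sterile coupons, then calculate removal per run as 100 × (1 − live/medium). Present boiled cocktail as another treatment, also relative to medium. Experience elsewhere is mixed and may not carry over to Leuconostoc on steel, so check whether boiled/medium is near one before trusting your earlier figures.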